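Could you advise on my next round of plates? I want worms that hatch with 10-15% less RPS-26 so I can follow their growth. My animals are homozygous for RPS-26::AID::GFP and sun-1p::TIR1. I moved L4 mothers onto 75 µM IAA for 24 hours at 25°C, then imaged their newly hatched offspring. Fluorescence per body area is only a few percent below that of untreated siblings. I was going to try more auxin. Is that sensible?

Yes, raise the concentration. Extra auxin is a poor remedy when the TIR1 driver cannot deplete hatchlings, as with *gld-1p*, which can fail for this protein even at 1 mM. Your animals already carry *sun-1p*, active in the germline and early embryo, and your dose is simply low. Run 0, 125, 250 and 400 µM with the same timing, and keep the plate that meets your target, probably near 250 µM. Then measure growth without auxin about 2.5-6 hours after hatching, before the larvae recover during L1.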